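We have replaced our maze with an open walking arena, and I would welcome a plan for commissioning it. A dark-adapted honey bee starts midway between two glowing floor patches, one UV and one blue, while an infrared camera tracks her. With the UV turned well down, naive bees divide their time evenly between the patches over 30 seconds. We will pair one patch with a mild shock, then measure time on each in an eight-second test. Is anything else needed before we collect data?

Recalibrate over eight seconds, because a time match holds only for the window that produced it. On a patch, as in a maze arm, time is roughly the fraction arriving multiplied by their mean stay. Confined bees tend to stay longer in UV, so equalising time dims it until it loses the first choice. Perhaps only a third will go there first. A short test captures blue's early lead, and untrained bees could appear to have learned to avoid UV.

1. Fix the patch boundaries, the eight-second window and time as your readout.

2. Light each patch alone and measure the fraction of arriving bees that walk off. A difference warns that time and first choice will disagree. A fast approach to a lone patch does not predict which wins when both are lit.

3. Offer both patches at several intensity ratios. Calculate (UV time − blue time)/(UV time + blue time) and the fraction reaching UV first. Fit each against log ratio, and take the ratio where the time index is zero. If you later score first arrival, use its 0.5 point instead.

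4. Confirm with new bees, requiring the index's whole confidence interval to lie within a margin chosen beforehand. Inspect first arrivals separately and plot each patch's occupancy every second. An early lead that reverses means two biases are cancelling.

5. If the balance points differ, further dimming will probably just exchange biases. Try blue with green, which can balance on both measures, or judge trained bees against the first choices and time courses of controls.

6. Give controls every light presentation that trained bees receive, without shock. A few brief exposures alone can lower preference for a colour.

Longer stays are a plausible but unproven explanation, and the bias may differ in size in your arena. Your existing tracks offer a quick check: rescore their first eight seconds.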